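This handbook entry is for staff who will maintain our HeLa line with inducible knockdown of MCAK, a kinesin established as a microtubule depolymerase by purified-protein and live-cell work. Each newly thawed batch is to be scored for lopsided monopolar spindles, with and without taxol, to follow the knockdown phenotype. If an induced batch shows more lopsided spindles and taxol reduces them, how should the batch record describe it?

Describe it as the phenotype of losing a restraint on microtubule growth, using this procedure.

1. Plate induced and uninduced cells from the same thaw. Shared history keeps differences in passage and handling out of the comparison.

2. Confirm depletion by immunoblotting a parallel sample. Spindle shape cannot show how much MCAK remains.

3. Give both populations 70 µM monastrol for three hours, with either 2 nM taxol or solvent. Monastrol produces the single-pole spindles, and the taxol arm shows whether their asymmetry responds to damping microtubule dynamics.

4. Fix the cells and stain microtubules, poles and DNA. Code the slides before scoring, because borderline shapes invite biased calls.

5. Express lopsided spindles as a fraction of all monopolar spindles in each condition. Compare induced with uninduced cells, then compare the taxol arms, so that both the increase and the rescue are documented.

6. Consider where the description of the protein comes from. Calling something a restraint is unsafe when spindle shape is the only evidence, since HeLa cells depleted of DRG1, which promotes assembly, also show taxol-rescued asymmetry. Not all labs obtain the same results, so staff who want to infer faster plus-end growth from a knockdown should check it by comparing EB3 comet speeds with controls. This batch record makes no such inference. MCAK's depolymerase activity is already established biochemically and in living cells, and the spindles serve only to follow its knockdown.

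7. Cite that independent work in the record, so that later readers can see the basis for the wording. There is no reason to repeat polymerisation, cold-stability or regrowth assays for each thaw.

When depletion, increased asymmetry and rescue are all present, enter "taxol-rescued asymmetry following depletion of the growth restraint MCAK" and release the batch for use.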